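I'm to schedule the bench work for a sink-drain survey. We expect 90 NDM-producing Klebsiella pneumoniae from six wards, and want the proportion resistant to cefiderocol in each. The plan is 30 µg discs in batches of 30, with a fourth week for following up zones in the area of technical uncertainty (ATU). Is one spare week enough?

That week assumes that only results flagged as doubtful can be wrong. But if a whole population lies near a threshold, a small bias in a stand-in measurement can push much of it beyond the flagged range.

Cefiderocol discs can do this with these organisms, in the direction of false resistance. Borderline MICs, disc brand and the agar's available iron probably contribute. I would be mapping resistance onto wards that may have little of it, and budgeting for too few retests.

Zones below the ATU need confirming just as much as those within it, so I could be retesting most of the 90. I'll drop the discs and spend the three weeks on microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, keeping the fourth for repeats. An isolate will count as resistant only if its MIC exceeds 2 mg/L, subject to the current table.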